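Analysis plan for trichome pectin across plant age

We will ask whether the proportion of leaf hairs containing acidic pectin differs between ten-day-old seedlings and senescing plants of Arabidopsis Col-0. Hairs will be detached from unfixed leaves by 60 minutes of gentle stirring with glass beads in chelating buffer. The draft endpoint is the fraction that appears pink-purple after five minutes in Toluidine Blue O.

First, split one preparation per age and stain the halves for 5 and 60 minutes, scoring about 50 hairs each, including pale ones. Stirred Col-0 hairs mostly remain pale at five minutes despite containing pectin, but colour within an hour. How age affects this is unresolved, and an unequal delay would mimic a pectin difference. Keep five minutes only if both fractions are high and similar at both ages. If both halves stay pale, try 120 minutes and Ruthenium Red, with vortexed Col-0 controls. If either age needs an hour, stain everything for an hour.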